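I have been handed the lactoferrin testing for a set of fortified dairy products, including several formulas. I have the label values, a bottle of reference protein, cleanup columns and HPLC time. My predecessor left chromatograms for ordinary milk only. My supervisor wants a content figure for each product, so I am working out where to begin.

Most people would extract in pH 8 phosphate and trust the calibration. That often works, but would hide any extraction or heparin-capture losses. Laboratories differ on partially hydrolysed formula, with the cause untested, so I'll spike every product and extract twice, warm.

If I recover under 90%, I'll combine 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20 in pH 6.0 phosphate, considering two or three extractions below 100 mg/100 g. On one laboratory's evidence, binding tolerates the urea, the additives cooperate and higher pH costs recovery. I'll check with fresh spikes.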